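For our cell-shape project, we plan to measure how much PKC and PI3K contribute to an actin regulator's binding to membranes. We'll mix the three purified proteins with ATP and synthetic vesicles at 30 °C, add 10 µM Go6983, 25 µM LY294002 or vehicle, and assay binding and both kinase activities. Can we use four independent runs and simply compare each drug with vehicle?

You are crediting each enzyme with whatever one drug removes. That goes wrong when the drugs also reach another process that feeds the readout. In living cells, both of yours reportedly affect L-type calcium channels, so one channel effect could pass for two kinase requirements.

For that to happen, a channel has to be there. Your reaction contains three purified proteins and synthetic lipid, with no channels or other signalling pathways to disturb.

Go ahead with four runs, each freshly assembled with its own vehicle sample. Calculate the drug-minus-vehicle differences within each run, and report their means and confidence intervals alongside the kinase activities.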